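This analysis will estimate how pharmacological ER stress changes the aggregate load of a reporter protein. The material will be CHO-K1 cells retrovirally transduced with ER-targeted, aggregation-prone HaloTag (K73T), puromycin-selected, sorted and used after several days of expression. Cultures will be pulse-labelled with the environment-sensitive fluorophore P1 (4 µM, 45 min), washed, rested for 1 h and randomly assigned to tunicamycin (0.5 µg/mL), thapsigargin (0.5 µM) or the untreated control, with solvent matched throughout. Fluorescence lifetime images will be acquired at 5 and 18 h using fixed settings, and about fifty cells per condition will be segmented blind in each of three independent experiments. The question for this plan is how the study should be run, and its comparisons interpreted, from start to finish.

Let's begin with what P1 marks. It attaches covalently to HaloTag, and its lifetime lengthens when aggregation restricts its motion. The wash and rest clear free dye before either drug arrives, so treatment cannot bias labelling. We are following the reporter present during the pulse, while later synthesis stays dark. After several days of expression, that is an established pool in which aggregation can rise or fall.

What else do the drugs do? Both slow translation and division, so controls may dilute their label roughly twofold over 18 hours while stressed cells retain more. That would distort an intensity comparison, but lifetime is largely independent of concentration. Dilution would matter only if the signal approached autofluorescence, which is unlikely after one division in sorted, expressing cells.

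Could they change the probe's surroundings without changing aggregation? Thapsigargin drains ER calcium, tunicamycin blocks N-glycosylation, and both remodel the lumen. HaloTag, however, is bacterial in origin and needs neither calcium nor glycans to fold. Changes in the bulk lumen would have to rival the local packing of an aggregate to dominate the tethered dye's response, which seems unlikely in viable cells. Agreement between these differently acting drugs would further support a shared stress effect. Solvent and selection history are common to all arms.

We can therefore run the study as planned, confirming that the doses induce ER stress and imaging live, attached cells at constant temperature with adequate photon counts. We extract a lifetime per cell, summarise each experiment, and compare each drug with its solvent control at the same time point. A longer lifetime means a greater aggregated share of the labelled reporter, and a shorter one means a smaller share. The 5-hour images give the early response, and the 18-hour images show whether it persists. We report this as aggregate load in the pre-existing pool, with any decrease reflecting either disaggregation or selective clearance.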